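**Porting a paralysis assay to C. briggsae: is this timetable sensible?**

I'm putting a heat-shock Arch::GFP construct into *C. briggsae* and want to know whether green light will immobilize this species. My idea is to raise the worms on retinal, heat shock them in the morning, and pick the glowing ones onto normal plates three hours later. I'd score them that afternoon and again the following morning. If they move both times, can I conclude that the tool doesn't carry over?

**Best answer**

No, because that timetable gives a negative even in *C. elegans*, where the tool works. Moving worms off retinal 3 hours after induction eliminates the paralysis, presumably because the remaining free retinal is lost before enough new Arch has bound it. Left on retinal, about 90% stop by 12 hours. The glow tells you only that the protein is present.

So pick onto retinal plates, starting with 500 µM in the bacteria. Drop the afternoon reading too, since the response in *C. elegans* is only about half developed at 9 hours. Aim for 12–24 hours.

Your species may keep a different clock. If you want normal plates, try moving the worms at 24 hours, and compare them with continuously fed and never-fed animals from the same induction. Use about 15 per group and score them together within a day of the move. Should the moved worms lag, try 3 hours back on retinal and rescore.

For your first run, keep them on retinal and score the next morning.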